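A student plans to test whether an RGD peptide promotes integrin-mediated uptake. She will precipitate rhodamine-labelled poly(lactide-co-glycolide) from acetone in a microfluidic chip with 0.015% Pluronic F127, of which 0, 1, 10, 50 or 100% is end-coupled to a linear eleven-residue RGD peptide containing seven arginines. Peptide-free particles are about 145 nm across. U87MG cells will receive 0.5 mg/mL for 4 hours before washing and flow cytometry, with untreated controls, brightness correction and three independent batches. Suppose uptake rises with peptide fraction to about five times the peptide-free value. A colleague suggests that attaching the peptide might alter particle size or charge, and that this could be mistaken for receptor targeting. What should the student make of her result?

The peptide's composition matters as much as its RGD motif. Seven arginines against the motif's one aspartate give a net charge of roughly +6, depending on the remaining residues and termini. That resembles an oligoarginine cell-penetrating peptide, which binds heparan sulfate and promotes uptake without needing integrins.

A 145 nm particle has a surface of about 66,000 nm². Allowing roughly 10 to 30 nm² per Pluronic chain gives a few thousand peptides at full substitution, or upwards of ten thousand positive charges. Even 10% substitution provides hundreds of arginine-rich ligands. A cell has roughly a hundred thousand relevant integrins, while its glycosaminoglycans offer millions of anionic binding sites. At about 2 × 10¹¹ particles per mL, the dose supplies on the order of a hundred thousand particles or more per cell, so the integrin route could saturate while electrostatic binding continues. Four hours is ample for either. Charge could therefore readily produce the whole fivefold rise, and it increases in step with RGD density. Brightness correction and untreated cells cannot separate the two.

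Size is the weaker concern. A short peptide adds only a few nanometres, far too little to explain a fivefold change. Aggregation as the surface charge passes through neutrality could matter more by settling particles onto cells, and light scattering in the culture medium would reveal it.

The student can conclude that the peptide increases particle association with cells, but not that integrins are responsible. The colleague's concern about charge is well founded, and arginine-driven binding probably contributes substantially. The deciding comparison is an otherwise identical RGE or scrambled peptide retaining all seven arginines, at matched density, size and zeta potential. Competition with free cyclic RGD or integrin-blocking antibodies, alongside heparinase treatment, would apportion the routes. Only the increase that depends on intact RGD and disappears with integrin blockade should be called targeting, and confocal imaging should confirm that those particles are inside.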